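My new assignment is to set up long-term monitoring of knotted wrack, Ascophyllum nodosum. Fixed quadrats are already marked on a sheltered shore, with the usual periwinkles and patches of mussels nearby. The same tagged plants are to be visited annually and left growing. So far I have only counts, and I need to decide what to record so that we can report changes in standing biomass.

I should record each plant's length (L) and its circumference 2–3 cm above the holdfast (c), because both should remain measurable in the worst mussel year.

Maximum circumference tempts me, since it predicts the weight of clean plants better. But once mussels stitch a canopy together, I have two bad choices. I can measure around them and report false growth, or pull the shoots apart and cause real loss.

For conversion, I will measure some 200 plants beyond the quadrats, collect them and weigh them clean. The model is ln(mass) = a + b ln(L × c) for plants over 10 cm. Those of 2–10 cm get a separate length-only fit, and smaller ones just get counted. Bias-corrected masses, summed and divided by quadrat area, give standing biomass.

The price is roughly double the scatter on the log scale, so I will not read much into small individual changes. Support for this choice is unquantified field experience. I will log fouling and repeat some readings to see how well the tape placement holds up.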